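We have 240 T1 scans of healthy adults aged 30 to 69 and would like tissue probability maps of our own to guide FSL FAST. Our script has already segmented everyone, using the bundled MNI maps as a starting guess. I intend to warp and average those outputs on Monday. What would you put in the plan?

First, segment everyone again in native space with no priors. Even as a starting guess, MNI maps can push all your segmentations in the same direction, and averaging would pass some of that bias into your new maps, however tidy they looked.

Next, build a template for each decade of age, warp the fresh partial volume maps to it, and average each tissue separately. Finally, resegment each person with their decade's averages (`-A`), the template-to-person transform (`-a`) and `-P`. That last flag keeps the priors working in the final classification, and without it age matching may gain you little.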